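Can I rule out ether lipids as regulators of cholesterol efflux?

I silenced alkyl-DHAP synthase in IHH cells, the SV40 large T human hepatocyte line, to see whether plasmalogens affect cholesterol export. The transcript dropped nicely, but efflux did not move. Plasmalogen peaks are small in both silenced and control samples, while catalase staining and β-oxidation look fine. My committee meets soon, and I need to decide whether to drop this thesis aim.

Most people would next try a stronger knockdown or a knockout, but neither would help here. IHH is missing PEX7, so your target, which depends on peroxisomal targeting signal 2 (PTS2), is already stuck outside peroxisomes. You probably compared two plasmalogen-deficient cultures. Phytanic acid α-oxidation suffers too, while β-oxidation and PTS1 cargo such as catalase look healthy.

Keep the aim and repeat it in control skin fibroblasts. Confirm that silencing actually lowers C16:0 dimethylacetal relative to C16:0 methyl ester, and then measure efflux.

If you need liver cells, don't switch blindly to HepG2. It serves well for PTS2 imaging and α-oxidation, but may have very little plasmalogen to lose. Run your stock against fibroblasts first.

For the committee, stain your IHH and HepG2 for thiolase and catalase. Diffuse thiolase in IHH alone, with catalase punctate in both, would demonstrate the block. That matters because just one IHH stock has been characterized this way. The consequences for its cholesterol handling are unmeasured, so avoid presenting your baseline efflux as normal.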